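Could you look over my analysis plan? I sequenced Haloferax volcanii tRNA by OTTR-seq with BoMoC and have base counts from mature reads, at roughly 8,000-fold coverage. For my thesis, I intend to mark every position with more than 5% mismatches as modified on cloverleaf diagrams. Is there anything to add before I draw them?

Change the cutoff first: **keep 5% for A and U, but require over 10% for G and C**. Background alone often carries G and C past 5%, and at your depth such sites can also pass a base-specific significance test.

Test each position, one-sided, against the 75th percentile of rates for its reference base. Mark it high-confidence only if it clears its cutoff with Benjamini–Hochberg adjusted p < 0.05. Draw weaker significant sites as open circles, meaning moderate confidence. The cutoffs are empirical, so plot each base's rates and raise any cutoff that much of the background exceeds.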